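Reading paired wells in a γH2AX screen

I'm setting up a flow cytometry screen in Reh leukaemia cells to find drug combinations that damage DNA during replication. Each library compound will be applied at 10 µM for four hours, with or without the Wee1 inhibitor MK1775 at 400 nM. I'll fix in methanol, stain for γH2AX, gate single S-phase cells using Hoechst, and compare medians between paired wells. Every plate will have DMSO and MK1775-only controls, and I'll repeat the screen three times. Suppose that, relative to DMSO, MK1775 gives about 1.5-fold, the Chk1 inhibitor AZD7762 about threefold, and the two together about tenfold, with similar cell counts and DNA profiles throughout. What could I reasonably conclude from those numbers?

Your two single treatments predict about 3.5-fold if their increments add, or 4.5-fold if they multiply, so tenfold is well beyond either. The question is whether something else in the wells could supply that excess.

AZD7762 inhibits Chk2 about as potently as Chk1, so both will be blocked. However, Chk2 mainly responds to breaks that already exist, and losing it causes little replication damage, whereas Chk1 restrains origin firing and protects forks in every S phase. Chk2 is therefore an unlikely driver. At 10 µM other kinases will be inhibited too, which limits target attribution without undermining the drug interaction.

The drugs could also trigger apoptosis, which gives intense γH2AX. To shift a median this far, though, it would have to involve around half the gated cells within four hours. Stable counts and DNA profiles don't exclude early apoptosis, but they make that scale unlikely. The remaining handling is benign: DMSO at around 0.1% does little, methanol preserves the epitope, and Hoechst added after fixation cannot provoke damage signalling.

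You can reasonably conclude that MK1775 and AZD7762 give a more than additive increase in S-phase γH2AX in Reh cells at these doses, most likely reflecting replication damage from combined Wee1 and Chk1 inhibition. That is a sound hit. It doesn't mean ten times as many breaks or synergistic killing. I would follow it with a dose matrix reaching down to about 100 nM AZD7762, a more selective Chk1 inhibitor, and a cleaved caspase-3 stain.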